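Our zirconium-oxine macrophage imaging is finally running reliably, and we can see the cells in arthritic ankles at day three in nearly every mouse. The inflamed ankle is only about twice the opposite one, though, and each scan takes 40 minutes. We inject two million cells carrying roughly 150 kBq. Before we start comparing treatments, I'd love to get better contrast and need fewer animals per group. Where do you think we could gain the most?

I'd expect the biggest gain from the cells themselves. Cultured macrophages lodge heavily in lung and liver, while fresh marrow monocytes generally home better to inflammation. If your question allows it, compare the two in three or four mice each, injecting as the swelling is rising. Otherwise, try a shorter culture, gentle detachment and straining just before injection.

Next, find out how much ankle signal is released zirconium, which binds bone and raises both sides. Scan the same pilot on days one, two and three, and add a small group given lysed labeled cells. If the control ankle brightens with time, image earlier or try deferoxamine, which gets much of the released metal excreted. With animal approval, give 50 mg/kg intramuscularly, alternating legs, 30 minutes before the cells and three times daily until the last scan, since zirconium is hard to remove once in bone. The gain in arthritis is uncertain and iron chelation can alter inflammation, so compare contrast and swelling with unchelated mice, and check that live cells retain their label.

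Wash the cells thoroughly. I wouldn't raise the activity per cell, since damage increases leakage. Three to four million cells, injected slowly, would improve counts, though probably not the ratio.

Group size depends on variability as much as contrast. Fix the feet in a mold, use identical CT-defined regions, and make inflamed ankle %ID your main endpoint, since dividing by a faint opposite ankle adds noise. Randomize by pretreatment swelling, include it as a covariate, and spread each cell prep across all groups. Cutting the standard deviation by 30% roughly halves the animals needed.

For scan time, image two to four mice together, and reconstruct the first 20 minutes of existing data to see whether your numbers hold.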